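Antiviral coatings are tested to learn how much protection they add to a surface. Bare steel is the customary reference, yet during long wet contact it can greatly reduce the recovery of some viruses by itself. A working coating then scores close to nothing.

Red cell lysis assays have a similar weakness. Plain buffer bursts some washed cells, whereas added protein can shield them, probably by coating surfaces and membranes. Subtracting the buffer reading can erase a test protein's real activity. In both assays, the reference produces the very outcome being sought.

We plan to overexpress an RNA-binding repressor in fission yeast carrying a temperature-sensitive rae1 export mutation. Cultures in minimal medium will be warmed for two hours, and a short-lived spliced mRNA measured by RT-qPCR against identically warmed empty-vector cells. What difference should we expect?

The warmed empty-vector culture is our steel or buffer, and transcript loss is the outcome it may produce unaided. Expect that repression could look small or absent even if the repressor works.

In budding yeast, arresting export can let the nuclear exosome destroy mature mRNA, masking further repression. Findings differ between labs, and for fission yeast this is only a suspicion. We can't exchange the block for something inert, because our question requires it, so we disable the decay.

1. Follow spliced RNA in empty-vector cells before warming and at 15, 30, 60 and 120 minutes.
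2. If it collapses, add an rrp6 deletion, keeping both single mutants and wild type as controls.
3. Check that the transcript recovers and remains nuclear.
4. Compare the plasmids once old mRNA has largely cleared, while the control signal is still ample.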